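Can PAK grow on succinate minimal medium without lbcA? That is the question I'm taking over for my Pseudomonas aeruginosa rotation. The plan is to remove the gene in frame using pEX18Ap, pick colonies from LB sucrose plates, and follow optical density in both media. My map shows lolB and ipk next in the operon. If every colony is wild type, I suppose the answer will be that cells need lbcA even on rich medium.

That last inference would be wrong. Cells survive without lbcA, but lolB and ipk are essential, and the allele's design matters. In PAK, exchange yields an aacC1 replacement pointing with the operon, and yields neither the reverse orientation nor the in-frame deletion. This comes from hands-on experience, with no tally of attempts, but it is enough to change my cloning.

I'll make a second pEX18Ap construct with co-oriented aacC1 between roughly 0.5 kb flanks. Giving it its own promoter and no terminator seems sensible, though that precaution is untested.

I'll resolve both sets of integrants side by side on LB with 10% sucrose, leaving out gentamicin so the comparison is fair. Then I'll confirm vector-marker loss and run colony PCR on about 50 segregants each. Should an in-frame mutant turn up, I'll check its lolB-ipk expression and use it.

I expect to end up with the cassette strain. I'll leave the marker in and grow it on succinate beside the parent and a derivative complemented with lbcA alone, crediting lbcA only with defects that complementation reverses.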